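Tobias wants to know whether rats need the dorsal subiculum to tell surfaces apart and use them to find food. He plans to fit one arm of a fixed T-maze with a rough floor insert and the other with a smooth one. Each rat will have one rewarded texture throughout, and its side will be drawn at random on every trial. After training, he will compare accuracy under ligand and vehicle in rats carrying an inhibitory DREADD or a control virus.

The pairing of subicular inhibition with a fixed T-maze deserves a second look. In rewarded alternation, that arrangement hides an impairment which emerges when the maze is turned between sample and choice. The favoured interpretation is that inhibited rats get by on the feel, smell or look of the arms, although the extra difficulty of a turned maze could also account for it. If Tobias were asking about memory for a place just visited, I would request a rotated condition.

His reward, however, follows a texture whose side changes at random. Using a cue inside the maze is the very ability he means to measure. Room position and turning direction predict nothing, and there is no sample location to remember, so rotation would add nothing to the answer.

He should proceed as follows.

1. Habituate the rats to the maze and the food, then assign rough as correct for half of each virus group and smooth for the rest, so that a natural preference cannot masquerade as a group difference.
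2. Prepare the random side sequence beforehand. Lift and replace both inserts on every trial, even when they stay on the same sides, so that the sound of a swap tells the rat nothing.
3. Clean the inserts between trials and place inaccessible food at both arm ends, so that the smell of the reward does not give away the answer.
4. Train every rat to the same preset criterion.
5. Test each rat under ligand and vehicle in counterbalanced order, with the scorer blind to condition.
6. Test the virus-by-drug interaction on accuracy, and report its size and confidence interval as a result about texture-guided choice.

I recommend that he go ahead on the fixed maze as planned.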